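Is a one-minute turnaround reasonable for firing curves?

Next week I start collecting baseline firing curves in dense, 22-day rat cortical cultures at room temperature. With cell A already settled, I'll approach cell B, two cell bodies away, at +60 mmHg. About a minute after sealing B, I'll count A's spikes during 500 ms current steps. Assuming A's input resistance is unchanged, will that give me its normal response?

That one-minute gap puts your steps inside the disturbance caused by patching B. The pressurized approach and indentation mechanically drive a calcium plateau into about a third of the surrounding neurons. These briefly reach threshold more easily, and repetitive spikers fire faster, so you risk overestimating A's response. Unchanged input resistance doesn't rule this out, as affected cells look stable on that measure. Evoked firing settles back to about baseline with time, so start A's steps 10 minutes after sealing B, counting afresh from any later seal nearby.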